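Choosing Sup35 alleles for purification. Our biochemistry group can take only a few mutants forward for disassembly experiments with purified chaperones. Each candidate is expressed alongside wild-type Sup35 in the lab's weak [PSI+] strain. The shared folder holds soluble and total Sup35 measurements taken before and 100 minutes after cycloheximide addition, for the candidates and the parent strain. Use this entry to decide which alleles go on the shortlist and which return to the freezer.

Most people would first shortlist the alleles whose soluble signal increased. That can discard good candidates, because aggregates in this strain keep absorbing monomer, and enhanced release may only prevent the resulting drop.

1. Calculate R = soluble after / soluble before for every culture, so that different starting pools can be compared.
2. Compare each candidate with a wild-type control at matched total expression, using at least five replicates. Keep those with significantly higher R, even at or below 1, because the control's decline is the baseline.
3. Retest these and wild type, splitting cultures between cycloheximide with and without 3 mM guanidine hydrochloride. This inhibits Hsp104, and the wild-type pair reveals its general effect.
4. Shortlist alleles whose R drops significantly with guanidine, restoring the decline. An allele that merely incorporates poorly could also pass step 2.
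5. Check semi-denaturing agarose gels to verify the treatments. Polymers should shrink with cycloheximide and be larger with guanidine included.
6. Retry negatives at a higher mutant-to-wild-type ratio, since sensitivity depends on dose.

This signature rests on one mutant and a kinetic model, so treat the shortlist as provisional until the biochemistry is done.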